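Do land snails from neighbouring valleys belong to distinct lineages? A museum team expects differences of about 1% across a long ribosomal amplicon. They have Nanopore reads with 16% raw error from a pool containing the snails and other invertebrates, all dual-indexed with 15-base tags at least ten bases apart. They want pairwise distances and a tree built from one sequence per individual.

The usual shortcut, relaxing tag matching to maximise depth, mixes individuals.

**Why would the tree suffer?** At four edits, consensus error can grow roughly tenfold, enough to swamp a 1% divergence.

**What should precede tree building?** Assign reads only when both tags match within two edits. Sequence until each snail has at least 30 reads, and preferably 100 or more.

**How can the team trust the distances?** Support for these settings is slim, so they should verify several consensuses independently and subsample reads to confirm that accuracy has stopped improving.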